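When different things give the same bands, an assay reports them as one, and the expected thing is overcounted.

On mouse brain blots, an amyloid antibody can detect a band near 55 kDa in animals carrying human tau alone, possibly by binding tau. In animals that also make human amyloid, this could be recorded as a 56 kDa amyloid assembly.

In mismatch repair assays, restored cutting by a restriction enzyme is taken as proof of repair. But that enzyme can nick one unrepaired strand while a repair nuclease nicks the other, releasing identical fragments and inflating the score.

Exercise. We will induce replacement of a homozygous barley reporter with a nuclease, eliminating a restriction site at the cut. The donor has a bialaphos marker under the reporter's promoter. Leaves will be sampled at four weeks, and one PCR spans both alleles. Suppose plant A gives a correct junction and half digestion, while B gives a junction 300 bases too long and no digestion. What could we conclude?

Solution. Both genotypes rest on band positions, which need not have a single explanation. Like the tau band, A's junction has a possible source other than the intended one: donor carrying the promoter can recombine and integrate anywhere. Its uncut half may be mutated or confined to nonreproductive tissue. Calling A a replacement heterozygote would overstate the evidence.

Neither plant is proven, but advance B first. Loss of both sites probably signals the intense, early cutting that produces heritable replacement, although few events support this rule. The extra length can come from end joining on one side of a true event. Self B and examine twelve offspring for the junction without the original allele. A nonchimeric heterozygote gives a 97% chance of at least one replacement homozygote.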